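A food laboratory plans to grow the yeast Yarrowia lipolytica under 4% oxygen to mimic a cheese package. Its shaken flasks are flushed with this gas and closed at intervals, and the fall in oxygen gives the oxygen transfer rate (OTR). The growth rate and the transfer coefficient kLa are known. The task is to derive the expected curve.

An exponential cut off at a fixed ceiling would put the slowdown too late. Start from OTR = kLa × (C* − C), where C is dissolved oxygen and saturation C* is proportional to headspace oxygen pressure p. A closure lasting t gives Δp/p = OTR × liquid volume × t × RT / (p × gas volume). Low p magnifies this loss, and rising respiration also lowers p across cycles. Thus C* falls as demand grows, so draw a shoulder spanning hours. This explanation remains unproven; check recorded p for dips and drift.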